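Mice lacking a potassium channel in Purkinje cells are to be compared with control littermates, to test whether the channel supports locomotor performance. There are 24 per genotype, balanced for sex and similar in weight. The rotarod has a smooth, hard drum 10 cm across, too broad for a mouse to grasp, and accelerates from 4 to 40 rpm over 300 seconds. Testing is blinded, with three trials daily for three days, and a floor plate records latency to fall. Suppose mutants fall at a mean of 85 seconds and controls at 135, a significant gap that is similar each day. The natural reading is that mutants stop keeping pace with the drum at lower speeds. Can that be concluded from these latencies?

The drum gains 0.12 rpm each second, so the mean latencies correspond to about 14 rpm for mutants and 20 rpm for controls. With a circumference of 31 cm, those are surface speeds of roughly 7.5 and 10.5 cm per second. Both means are far below the 300-second limit, so a ceiling is not shaping the comparison.

That conversion is meaningful only if time on the drum is time spent stepping. On a narrow, textured rod, mice can cling and ride around, and a difference in grip can masquerade as a difference in locomotion. Here the drum is smooth, hard and too broad to grasp. A mouse that stops stepping at these speeds is carried from the top to the side in about a second and must fall. The delay between losing pace and striking the plate is therefore a second or two, which cannot account for a 50-second gap.

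Body size and sex could affect performance, but weights are similar and sexes balanced, while littermates and blinding address background and handling. A gap that is already present on the first day and stays similar argues against slower learning across days or a passing reaction to novelty. Learned jumping would likewise be expected to change the gap with experience. Poor balance, mistimed steps or earlier tiring could each contribute, but these are possible reasons for failing to keep pace, and the proposed reading does not choose among them.

The conclusion is supported as stated. On this accelerating drum, the latencies indicate that mutants stop keeping pace at lower speeds than their littermates, and the comparison can proceed as designed.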